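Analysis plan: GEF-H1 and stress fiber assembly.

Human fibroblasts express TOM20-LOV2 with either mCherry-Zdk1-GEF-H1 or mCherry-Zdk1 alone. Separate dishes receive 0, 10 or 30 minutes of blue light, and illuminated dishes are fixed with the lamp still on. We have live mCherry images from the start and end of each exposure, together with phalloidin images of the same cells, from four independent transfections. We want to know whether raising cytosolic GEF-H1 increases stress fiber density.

A hasty comparison of lit and unlit dishes would credit GEF-H1 with any effect of the light itself. We will therefore compare the light response with that of cells carrying mCherry-Zdk1 alone.

The anchor needs no special treatment. Plain TOM20-LOV2 tends to aggregate and can recapture cargo poorly, which matters when a conclusion depends on cytosolic levels falling again in darkness. Our illuminated cells are fixed under the lamp, so the experiment involves only an increase, which this anchor supports. We will keep the construct and the usual sample size, with no selection for recovery.

1. We will confirm release from the bleach-corrected minimum epifluorescence intensity in a region away from the nucleus and dense mitochondria, expressed relative to its starting value.
2. An analyst blind to condition will measure stress fiber area as a fraction of cell area, using fixed segmentation settings.
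3. Within each transfection, we will subtract each construct's unlit mean from its illuminated means.
4. We will report the difference between constructs at each duration, with confidence intervals, treating transfections as replicates.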